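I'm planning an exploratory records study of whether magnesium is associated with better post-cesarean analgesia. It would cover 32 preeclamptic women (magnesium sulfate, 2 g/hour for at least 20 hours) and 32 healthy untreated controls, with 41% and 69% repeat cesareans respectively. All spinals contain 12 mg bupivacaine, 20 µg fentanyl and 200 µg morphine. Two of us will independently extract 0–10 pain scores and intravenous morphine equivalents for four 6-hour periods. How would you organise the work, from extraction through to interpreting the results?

I'd begin by fixing the definitions before opening any charts. Time zero would be spinal injection, the primary outcome would be total 24-hour intravenous morphine equivalents, and pain scores and the four periods would be secondary. Both extractors would use one piloted form and conversion table, recording magnesium timing, prior cesareans, preceding labour, urgency and every non-opioid analgesic. An unrecorded pain score would stay missing.

The repeat cesarean imbalance catches my eye, at 13 women versus 22. Adhesions and longer surgery could make the controls hurt more, flattering magnesium. But the gap is only 28 percentage points, so even if repeat surgery added a whole pain point, it would shift the comparison by about 0.3. To manufacture a one-point difference, it would need to add roughly 3.5 points, which is implausible under the same intrathecal morphine regimen. I'd adjust for it and expect little movement.

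I'd think harder about the fact that every treated woman has preeclampsia and no control does. That can bring closer nursing, more cautious opioid dosing and withheld NSAIDs. Withholding NSAIDs would tend to hide a benefit, whereas cautious dosing could lower consumption without improving comfort. Reading pain and opioid use together helps, although no adjustment can separate magnesium from the diagnosis itself.

I'd go ahead as an exploratory study. After reconciling the extractions, I'd tabulate the groups, plot both outcomes by period, and estimate the 24-hour difference with a confidence interval, adjusting for repeat cesarean and NSAID use. A mixed model would handle the pain scores. Intrathecal morphine may keep early opioid use near zero, so I'd also report the proportion needing any rescue. Less opioid with equal or lower pain would support an association worth testing prospectively, while a null result in 64 women would leave a modest benefit open.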